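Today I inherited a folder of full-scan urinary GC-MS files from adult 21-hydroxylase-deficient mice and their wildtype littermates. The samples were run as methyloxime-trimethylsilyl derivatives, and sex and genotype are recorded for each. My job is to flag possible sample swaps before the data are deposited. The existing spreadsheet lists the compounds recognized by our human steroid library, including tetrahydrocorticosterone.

Could I flag low tetrahydrocorticosterone? That helps only with females, because wildtype males have none detectable and would all look deficient. For both sexes I need triply hydroxylated tetrahydroprogesterone, with the additions probably at 6, 11 and 16. Human expectations miss such extensive hydroxylation, so I must reopen the raw files. I will extract the calculated ions, m/z 683, 652 and 562, check spectrum and retention index, and compare within each sex. Since classification accuracy is unproven, I will treat mismatches as reasons to recheck records and genotypes.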